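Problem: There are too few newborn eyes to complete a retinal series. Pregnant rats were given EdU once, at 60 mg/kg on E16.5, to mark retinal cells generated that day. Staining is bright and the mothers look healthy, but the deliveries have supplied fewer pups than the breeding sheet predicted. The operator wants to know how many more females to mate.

Likely cause: One EdU dose above roughly 25 mg/kg can shrink rat litters, because damage develops as embryonic cells keep dividing. Untreated breeding records miss this loss.

Remedy: Cut the dose before adding females. Use 25 mg/kg, or approach 10 mg/kg if litters stay small and staining stays strong. This range generally spares litter size while marking neurons clearly. Do not rely on injecting later for protection. The boundary is approximate, so compare the next deliveries with untreated ones, scoring lost litters as zero, and verify the retinal signal. Then divide the pups still needed by the new average and add a margin.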